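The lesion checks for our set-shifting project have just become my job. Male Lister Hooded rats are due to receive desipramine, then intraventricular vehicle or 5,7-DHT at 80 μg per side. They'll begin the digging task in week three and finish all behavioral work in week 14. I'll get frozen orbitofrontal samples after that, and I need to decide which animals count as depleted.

Is week 14 too late? It could be after a small infusion directly into orbitofrontal cortex, where a marked early serotonin loss can give way to normal readings past three months. I'd want a matched cohort collected at testing in that case. But these rats get 80 μg per side intraventricularly, and that depletion is still profound when testing finishes.

I'll set the inclusion cutoff beforehand, assay the samples blind, and calculate each rat's loss as 100 × (1 − its value / sham orbitofrontal mean). I'll verify the lesions from terminal tissue as planned.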